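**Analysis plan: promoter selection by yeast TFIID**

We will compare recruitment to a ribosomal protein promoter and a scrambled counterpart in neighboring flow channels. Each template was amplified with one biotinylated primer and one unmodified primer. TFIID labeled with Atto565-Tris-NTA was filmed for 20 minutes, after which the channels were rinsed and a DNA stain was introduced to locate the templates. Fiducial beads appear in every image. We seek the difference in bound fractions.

False colocalization can arise when a mapping dye sits on the DNA during incubation and attracts the protein's label, as has been qualitatively reported for Atto633 with Atto565-Tris-NTA. That situation calls for cutting the dye off before adding protein. Here neither primer carried a dye, and the stain arrived after filming ended. No mapping dye was present to cause the recorded events, so standard analysis will proceed without a restriction step.

We will align the stain image to each movie using the beads, correct drift, and exclude overlapping DNA spots. The colocalization radius will be set from measured registration offsets. A template will count as bound if it receives at least one event, with identical detection thresholds in both channels.

DNA-free locations will be scored the same way to estimate chance surface binding. For an observed fraction f and background fraction b, the corrected fraction will be (f − b)/(1 − b). We will report the promoter-minus-scrambled difference, with a confidence interval based on independent chamber preparations.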